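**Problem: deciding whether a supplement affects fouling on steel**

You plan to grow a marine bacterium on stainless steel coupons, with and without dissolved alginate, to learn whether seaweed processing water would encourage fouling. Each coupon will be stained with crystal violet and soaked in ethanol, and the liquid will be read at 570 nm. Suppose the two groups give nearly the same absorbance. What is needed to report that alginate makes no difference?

The usual approach is to accept matching ethanol readings, but they measure only the dye that dissolves. Ethanol can leave behind an amount that depends on the treatment, and replication cannot expose that bias. In robust Pseudomonas biofilms on glass, growth with low-molecular-weight DNA increases the residue while the ethanol reading stays close to controls. Ethanol is often adequate elsewhere, so for your organism on steel, assume neither full recovery nor bias. Check a few coupons from each group as follows.

1. Wash the coupons three times with water, stain with 0.05% w/v crystal violet for 2 minutes, and wash three more times.
2. Cover each with the same volume of ethanol, shake gently for 1 hour, and read the liquid at 570 nm against an ethanol blank.
3. Drain the coupons and keep them. Leftover purple is a warning, but continue even if they look clean, because appearance does not prove full recovery.
4. Cover those same coupons, both treated and control, with a fixed volume of 10% v/v acetic acid for 1 hour. Read at 570 nm against an acid blank. This is the step that can reveal a hidden difference.
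5. Compare the groups separately for each solvent. Do not add the raw readings together, because absorbance depends on the solvent.
6. Divide the acid reading by the ethanol reading for each coupon, and compare that ratio between groups.

Crystal violet binds anionic material as well as cells, so count attached cells independently before describing any extra dye as more bacteria.

Keep your ethanol comparison if the acid readings are negligible or the ratio is the same in both groups. Otherwise, measure both fractions on every coupon, and report no effect of alginate only when the groups match in both.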